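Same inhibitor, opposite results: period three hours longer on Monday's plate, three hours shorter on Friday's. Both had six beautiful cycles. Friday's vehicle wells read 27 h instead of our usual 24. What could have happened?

I'd bet vehicle and inhibitor were swapped on Friday. Three hours shorter than 27 h puts your "treated" wells at 24 h, so you have Monday's result with the labels reversed.

- The plate map may be reversed, or the plate loaded 180 degrees around. View raw periods by physical well position, using blanks or untreated wells as landmarks, and check the group assignments in the analysis.
- The tubes or dosing reservoirs may have been switched. If the map and orientation check out, test Friday's leftover solutions on fresh cells. A "vehicle" that gives 27 h while the "inhibitor" gives 24 h confirms it.

Contaminated vehicle alone, or a temperature or medium problem, wouldn't readily explain the treated wells landing on exactly your normal period.

Repeat with fresh vehicle and inhibitor dilutions, untreated wells and three doses in an asymmetric layout, so that any reversal is obvious. Only relabel Friday's data if you find independent evidence of the swap. Otherwise, set that plate aside as a failed control and let the repeat decide.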